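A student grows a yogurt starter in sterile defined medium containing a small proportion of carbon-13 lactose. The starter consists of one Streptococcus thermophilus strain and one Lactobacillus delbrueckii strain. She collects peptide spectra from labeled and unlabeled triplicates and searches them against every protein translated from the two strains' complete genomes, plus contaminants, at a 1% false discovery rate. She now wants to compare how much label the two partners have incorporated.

A peptide's isotope pattern reveals its label, while its fragment spectrum reveals its sequence and hence its owner. The search awards each spectrum to the best-scoring candidate of suitable mass. It follows that correct attribution needs the true sequence both to be present and to beat its rivals.

Decoys estimate how often rivals win by chance. If candidates are predicted de novo from the spectra themselves, wrong variants of equal mass have an advantage that decoys lack, having been shaped to fit the peaks. They can displace true sequences beyond the reach of later filtering. Such candidates must therefore be screened before searching, initially at a Casanovo score above 0.99.

This student's candidates were translated from complete genomes of both organisms present. The true sequences are available, and no rival was shaped by her spectra. Ordinary decoy control therefore applies, and her search can stand.

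She should quantify incorporation with MetaProSIP, retain peptides unique to either strain, check the controls for natural isotope abundance, and compare each strain's median enrichment across replicate cultures.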